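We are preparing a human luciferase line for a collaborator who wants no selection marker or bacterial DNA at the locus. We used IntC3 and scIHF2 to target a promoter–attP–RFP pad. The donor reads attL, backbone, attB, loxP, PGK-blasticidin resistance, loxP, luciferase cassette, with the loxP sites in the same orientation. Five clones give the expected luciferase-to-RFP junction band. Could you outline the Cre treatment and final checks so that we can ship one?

IntC3 usually inserts a donor bearing both attB and attL through attL, with its backbone still attached. Opened there, your plasmid gives:

promoter – attP – backbone – attB – loxP – marker – loxP – luciferase – attL – RFP.

Cre would therefore remove the marker and leave the bacterial DNA. Your existing band cannot exclude this, because a backbone-free insertion has the same downstream junction.

First, type all five clones, as the evidence for this preference is narrow. Sequence a promoter-to-backbone product to identify attL entry. In parallel, look for a short promoter-to-marker product, indicating attB entry, and a backbone-to-RFP product, indicating that the whole plasmid entered that way.

Any verified backbone-free clone can proceed to Cre. Otherwise, move the first loxP to just after the donor's attL, keeping its orientation, and target again. Cre can then excise backbone and marker together.

After transient Cre expression, subclone and sequence across the excision scar and both junctions. Before shipping, confirm backbone and marker loss by PCR, and single-copy insertion with a Southern fragment extending into the genome.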